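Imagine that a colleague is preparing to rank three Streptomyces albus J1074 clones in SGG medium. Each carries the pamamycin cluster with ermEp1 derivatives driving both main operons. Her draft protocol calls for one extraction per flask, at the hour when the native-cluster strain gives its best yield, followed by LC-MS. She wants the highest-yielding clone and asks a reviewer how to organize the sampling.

The draft could discard her best clone. With these replacements, pamamycin can appear about half a day late and build for days beyond the parent's peak. The evidence comes from only a few clones, and the cause is unresolved, so she should chart her own. She needs triplicates of all four strains, inoculated alike, with congeners and biomass measured at 12 h intervals from 0 to 96 h and once near 18 h. If timing differs, she should begin by trying individual harvests, letting rising cultures continue before she ranks them.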